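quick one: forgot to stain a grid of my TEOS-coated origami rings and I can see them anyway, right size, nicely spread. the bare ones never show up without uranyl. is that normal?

Yes, that's normal, and it's a good sign that the coating worked. Bare DNA scatters electrons too weakly to stand out against the carbon film, whereas silica adds enough mass to show up by itself. Rings that are the right size and nicely spread suggest it grew on the origami without gluing them together.

I'd keep skipping the stain for coated samples, since uranyl makes it harder to tell what is silica. While you have the grid, a few things are worth doing:

- Save some images with the magnification and defocus noted, as a reference for later batches.
- Focus on a neighboring patch before capturing, because thin silica can shrink under the beam.
- If you want a rough shell thickness, subtract the rim width of stained bare rings from that of the coated ones and halve it.

There's no need to remake the grid.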